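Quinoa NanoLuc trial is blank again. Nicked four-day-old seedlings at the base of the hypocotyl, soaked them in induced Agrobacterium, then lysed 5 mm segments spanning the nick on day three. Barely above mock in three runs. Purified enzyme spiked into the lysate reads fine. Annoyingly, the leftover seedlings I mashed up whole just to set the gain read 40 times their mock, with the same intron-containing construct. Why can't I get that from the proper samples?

Most likely your transformation is working, but in tissue you're throwing away. The soak exposes the whole seedling, and the wound site needn't be where the transgene is expressed. Young ice plant seedlings, for example, express mainly in the cotyledons even when the cut is at the root tip. Quinoa may differ, but cotyledons are the first place I'd look. Your spike argues against lysate inhibition, and the intron makes bacterial expression unlikely, so I'd treat the 40-fold signal as real and find its source.

Inoculate as before, then on day three rinse about ten seedlings and divide them into cotyledons with apex, upper hypocotyl, the usual nick segment, and root. Pool each part, weigh it, and grind everything the same way in about 10 µL of buffer per mg. Include matching mocks and a few whole seedlings, and compare both total signal and signal per mg. The pattern will separate these causes, likeliest first:

1. Expression is elsewhere. If the cotyledons or roots carry the signal, make those your sample. Keep the nick until you've compared with intact seedlings, since wounding can improve transformation even away from the cut. If it's the cotyledons, try adding two minutes of vacuum with 0.005% Silwet L-77 to increase delivery.

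2. The segments provide too little material. A 5 mm piece is a small fraction of a seedling, so if signal per mg is similar throughout, pool 10 to 20 segments in 100 µL or less.

3. The segments aren't lysing fully. This matters if you mashed the whole seedlings but only steeped or lightly crushed the segments, and a spike wouldn't reveal it. If thorough grinding restores the signal, freeze and bead-beat them from now on.

If you have a chemiluminescence imager, wetting intact seedlings with diluted substrate may show you the location within minutes, although uneven penetration can bias the picture.

Unless you specifically need hypocotyl, you can simply make whole seedlings the proper sample, though the expressing organ alone will probably give more signal per mg. Use three or more pools of five per construct, and confirm the result in an independent run, since it rests on one batch so far.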